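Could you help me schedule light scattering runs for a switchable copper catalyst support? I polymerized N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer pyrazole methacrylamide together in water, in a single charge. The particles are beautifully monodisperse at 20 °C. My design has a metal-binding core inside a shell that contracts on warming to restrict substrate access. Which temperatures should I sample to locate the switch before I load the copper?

Ordinarily you would scan closely around 32 °C, assuming the faster methacrylamide forms a core that VCL then coats. The flaw is that VCL may never join. Your recipe can yield monodisperse particles of essentially pure comonomer, with no switch to locate.

Book just two temperatures for now, 20 and 50 °C, and establish composition while the sample is still copper-free. Dialyze, dry and weigh a portion, then take its proton NMR in CDCl3 with weighed benzyl benzoate. Divide an isolated pyrazole integral above 6 ppm by its proton count, and do likewise for the standard. Their ratio, multiplied by moles of standard, gives comonomer moles, n. Ignoring crosslinker, subtract the comonomer mass from the sample mass in grams and divide by 139.2 for VCL moles, v. Your comonomer fraction is n/(n + v).

If size stays constant and poly(VCL) peaks are absent, remake the support, preferably with a long-spacer pyrazole methacrylate. If your ligand is essential, give VCL and crosslinker a three-minute head start. That only reduces enrichment, so repeat the NMR and image the product.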